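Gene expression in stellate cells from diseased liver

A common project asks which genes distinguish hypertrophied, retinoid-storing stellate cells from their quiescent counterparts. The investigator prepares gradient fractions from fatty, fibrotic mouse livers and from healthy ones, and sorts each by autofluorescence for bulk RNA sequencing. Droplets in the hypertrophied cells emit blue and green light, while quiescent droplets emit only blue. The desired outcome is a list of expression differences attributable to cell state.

An expression profile describes whatever reached the tube. Gating on maximal granularity seems natural for droplet-laden cells, but it delivers chiefly opaque, diffusely fluorescent ones that pass as pure. Whether these are dead or sort-damaged is unproven, but their RNA could confound the comparison.

The hypertrophied gate should therefore be closed at the top. After excluding debris and doublets, retain events greener than healthy and dim cells. Show side scatter on a linear scale, preferably from the 561 nm laser, since logarithmic display hides the banding. Sample the medium and high bands, and grade 100–200 cells from each by phase contrast and green fluorescence. End the gate where opaque cells start to outnumber the rest, and keep the medium band. Experience covers just one diet model and sorter, so this local calibration is necessary. Quiescent cells are sorted separately on blue emission under 405 nm excitation.

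Roughly half of the medium band will have intact droplets. Lyse on the day of sorting, record each sample's intact fraction, and confirm key genes in visibly intact single cells.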